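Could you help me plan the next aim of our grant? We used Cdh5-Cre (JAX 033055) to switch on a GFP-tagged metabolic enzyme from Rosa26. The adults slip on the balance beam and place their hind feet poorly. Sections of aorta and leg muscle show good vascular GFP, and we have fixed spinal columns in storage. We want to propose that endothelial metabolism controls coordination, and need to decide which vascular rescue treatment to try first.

Establish which cells cause the defect before choosing a rescue. Your driver can recombine nearly all lumbar dorsal root and nodose ganglion neurons, probably because the promoter fires transiently in the embryo. The enzyme could therefore be acting directly in the neurons that sense limb position.

1. Start the decisive cross now, putting the same allele under Tie2-Cre (JAX 008863). It targets endothelium and blood lineages but spares dorsal root ganglion neurons.
2. Meanwhile, stain lumbar ganglia from several untreated adults for GFP, NeuN and CD31. Score the percentage of neurons with GFP, using vessels as positive controls and reporter-negative littermates for background. Evidence beyond one Rosa26 allele is lacking, so your own count matters. Score any stellate ganglia separately, since their sympathetic neurons should be negative.
3. Confirm comparable endothelial enzyme activity with both drivers, then repeat the beam test blind, with littermate controls.

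If both lines stumble, a vascular rescue is reasonable. If only the line with recombined neurons does, rewrite the aim to include sensory neurons, while allowing that endothelium may contribute.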